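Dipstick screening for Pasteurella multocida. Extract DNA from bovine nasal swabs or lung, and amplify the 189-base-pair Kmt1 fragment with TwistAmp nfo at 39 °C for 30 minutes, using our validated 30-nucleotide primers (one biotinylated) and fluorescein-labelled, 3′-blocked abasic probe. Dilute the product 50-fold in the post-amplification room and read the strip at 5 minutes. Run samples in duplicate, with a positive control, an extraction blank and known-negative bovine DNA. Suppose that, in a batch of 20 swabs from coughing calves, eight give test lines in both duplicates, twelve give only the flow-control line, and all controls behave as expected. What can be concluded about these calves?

Eight of the 20 calves (40%) have detectable P. multocida DNA in their nasal swabs, and the other twelve have none detected by this assay.

Amplification at 39 °C can produce misprimed products, so could these account for the test lines? A line requires biotin and fluorescein on the same product. The blocked probe can be extended only after Nfo cuts its abasic site, which requires pairing with a complementary sequence, so ordinary off-target products remain invisible. The oligonucleotides are validated, and the negative bovine DNA and extraction blank show no signal from host DNA, primer–probe artefacts or contaminated reagents. With concordant duplicates and twelve clinical samples remaining negative, spurious amplification is an unlikely explanation. The positive control and flow-control lines show that the reagents and strips worked.

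Report the eight as positive and the twelve as not detected. Because P. multocida also lives in the upper airways of healthy cattle, a positive swab establishes its presence, and its part in the cough is judged alongside the clinical findings.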